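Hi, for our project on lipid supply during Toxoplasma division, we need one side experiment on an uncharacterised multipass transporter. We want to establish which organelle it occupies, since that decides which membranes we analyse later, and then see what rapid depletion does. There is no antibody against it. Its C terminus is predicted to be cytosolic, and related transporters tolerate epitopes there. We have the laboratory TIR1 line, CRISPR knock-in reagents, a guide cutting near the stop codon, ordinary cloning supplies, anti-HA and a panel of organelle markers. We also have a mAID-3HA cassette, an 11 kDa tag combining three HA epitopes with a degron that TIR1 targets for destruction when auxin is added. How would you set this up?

The economical route is to knock mAID-3HA into the TIR1 line and use that one strain for both questions. The predicted cytosolic C terminus should be accessible to TIR1, and tagging at the native locus largely removes overexpression as a source of false localisation. Your marker panel should distinguish the candidate compartments.

But imagine that you get a clean overlap with the ER marker. The transporter might live there, which would suit a role in lipid supply. Alternatively, the fusion might fold poorly or obscure a sorting signal and be held there on its way elsewhere. Both would give the same picture, and a fusion stalled in the Golgi could be equally convincing.

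Does the tolerance of related transporters exclude this? It supports adding a short epitope, but an 11 kDa tag containing a degron is a different burden. Would healthy growth exclude it? Only weakly, since the protein could be dispensable, or a small, correctly delivered fraction could do the job. Even loss of signal and a phenotype after auxin would not settle the location, because both the misplaced and working pools could be destroyed. Mistargeting is only a risk, but the single strain could pass every ordinary check and still send you to the wrong membranes.

You already have the means to test it cheaply. The same guide can insert 3HA alone, using a donor derived from your cassette without the degron. That keeps the antibody and locus constant and stays closer to what the relatives tolerate.

I would make the 3HA and mAID-3HA lines in parallel in the TIR1 background, and assign the organelle from the 3HA line against your markers. If the untreated degron line matches it, I would be reasonably confident in the location, and would proceed to an auxin versus vehicle time course, following HA loss and division. If they disagree, let the small-tag line provisionally guide your membrane work, and rebuild the depletion strain before interpreting its phenotype.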